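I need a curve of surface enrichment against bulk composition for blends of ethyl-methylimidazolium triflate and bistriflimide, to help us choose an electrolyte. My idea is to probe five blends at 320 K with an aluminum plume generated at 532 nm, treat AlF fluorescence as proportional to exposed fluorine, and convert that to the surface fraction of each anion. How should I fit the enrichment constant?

Your two anions produce AlF very unequally: pure triflate gives 10–15 times less than pure bistriflimide, far beyond any exposure difference. Your fit could mistake that chemistry for enrichment.

Alternate pure triflate and every blend with pure bistriflimide at about 42 J/cm², which makes triflate measurable, and base averaging on the integrated ratios. How mixtures respond is still an open question, so don't assume you can interpolate. Even response-corrected yields aren't surface fractions. Measure surface composition independently, for example by angle-resolved photoelectron spectroscopy, and fit the constant to those values.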